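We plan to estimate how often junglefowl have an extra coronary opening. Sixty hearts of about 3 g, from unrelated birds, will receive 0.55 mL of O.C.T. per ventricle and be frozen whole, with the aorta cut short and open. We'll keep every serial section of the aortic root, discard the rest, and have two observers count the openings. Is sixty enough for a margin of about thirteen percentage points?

Missing a small opening between sampled levels is the obvious fear, but you are keeping every section. Your effective sample size could also fall because you freeze fluid within thin tissue, which may burst as ice forms and the tissue stiffens. Your fill is a whole predicted stroke volume, enough to rupture the right ventricular wall, probably by that route. Anyone measuring that wall would lose specimens, and should use half, about 0.28 mL.

To shrink your sample, though, a tear must spoil the structure being scored. You count openings in the aortic root, and the right free wall goes in the bin. A heart that splits there still gives its count.

Sixty birds give a 95% margin of roughly thirteen points at worst. Keep your fill, and add no birds to cover ruptures.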